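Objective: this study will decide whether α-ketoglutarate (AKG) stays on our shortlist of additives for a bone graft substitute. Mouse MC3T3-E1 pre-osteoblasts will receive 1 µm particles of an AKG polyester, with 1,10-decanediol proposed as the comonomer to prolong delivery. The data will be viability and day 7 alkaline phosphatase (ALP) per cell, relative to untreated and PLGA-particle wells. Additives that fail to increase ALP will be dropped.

Base the shortlist decision on particles made with 1,8-octanediol. These raise ALP in this line, while decanediol particles can drive it down, so the proposed design could reject AKG because of its formulation.

The primary contrast will be octanediol particles against the controls at 20, 60 and 120 µg/mL. Size-matched decanediol particles will be analyzed separately, beside free diol at the full-hydrolysis concentration. Release duration will rank only those formulations that preserve viability and increase ALP. If the decanediol arm alone fails, we will set that formulation aside and keep AKG.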